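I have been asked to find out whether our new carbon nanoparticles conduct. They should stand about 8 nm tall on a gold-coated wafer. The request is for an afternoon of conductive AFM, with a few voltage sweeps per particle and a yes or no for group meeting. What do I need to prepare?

Eight nanometres puts my tip low. It exceeds tunnelling range, but some setups confuse insulators with conductors up to about 20 nm. Current could be leaking from tip to substrate, or the pressed tip could be grazing the gold. Other labs manage far lower, so I need to test ours. I'll bring equally tall silica and gold particles, keep tip, force and substrate fixed, check bare gold before and after, and log every sweep's tip height. I'll answer yes only for current at heights where silica stays quiet and gold conducts.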